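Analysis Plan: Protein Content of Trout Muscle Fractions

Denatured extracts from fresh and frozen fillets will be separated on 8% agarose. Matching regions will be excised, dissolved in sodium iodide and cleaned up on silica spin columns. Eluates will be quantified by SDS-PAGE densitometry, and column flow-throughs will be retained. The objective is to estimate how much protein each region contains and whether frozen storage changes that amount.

Reading a faint eluate and an empty flow-through as low abundance would overlook protein still held on the silica. To limit this loss, every slice will receive 1% fresh DTT before heating, as DTT in the eluent alone is inadequate. Binding will use 5 M NaI and 1 M NaCl, just below pH 5 for a modest gain in small proteins. An absolute ethanol rinse will precede SDS elution. Since the benefit of DTT is not well quantified, known loads will be processed with and without it and measured against input dilutions before fillets are compared.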